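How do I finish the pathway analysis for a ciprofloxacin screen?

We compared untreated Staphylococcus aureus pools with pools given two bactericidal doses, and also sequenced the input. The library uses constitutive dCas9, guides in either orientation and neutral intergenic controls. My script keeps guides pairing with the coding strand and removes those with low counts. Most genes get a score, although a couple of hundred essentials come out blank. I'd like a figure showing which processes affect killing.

Bring back the template-strand guides before making that figure. Your blanks probably include most ribosomal genes, whose strong knockdowns dropped out without any drug. Guides on the other strand barely affect a typical gene, but even a small reduction in ribosomal expression changes physiology. Those strains stay in the pool and act as hypomorphs, meaning mutants with partial function.

Keep your existing scores and build a second, clearly labeled table for the blanks using template-strand guides only. Average log2(drug/untreated) frequency ratios per gene, then compare with the intergenic guides by Mann-Whitney, adjusting for multiple tests. Never merge the strands or add template-strand guides to the controls.

For the figure, show template-strand distributions by functional class at each dose. Expect translation genes to sit above the controls, particularly at the higher dose, probably because slower metabolism limits killing. Cell wall and replication genes may go the opposite way, and unchanged genes may simply be insufficiently repressed.

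Finally, check for a small cost in log2(untreated/input), and confirm protection by absolute colony counts, because extra untreated doublings also make slow growers look enriched.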